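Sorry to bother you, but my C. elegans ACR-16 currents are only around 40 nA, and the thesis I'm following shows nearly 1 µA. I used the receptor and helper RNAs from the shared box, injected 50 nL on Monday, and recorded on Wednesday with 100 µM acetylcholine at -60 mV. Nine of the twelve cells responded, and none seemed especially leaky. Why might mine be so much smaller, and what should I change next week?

Nine responding cells out of twelve means that the basics are working. My best bet is the shared RNA, which may be dilute or degraded from repeated thawing. Check that the helper is RIC-3, which ACR-16 depends on heavily, and that it comes from the same species as in the thesis. If the tube is a helper premix, use RIC-3 alone, since extra helpers can reduce the current. Measure both RNAs and run them on a denaturing gel, replacing any that smear. Compare nanograms injected with the thesis too, since 50 nL could contain almost any dose.

Slow application could also be hiding the peak, because ACR-16 desensitises while the acetylcholine is still arriving. If your responses take seconds to rise, increase the flow, reduce the bath volume and bring the inlet close to the cell. Wait about three minutes between applications while washing, and make sure agonist isn't dribbling in beforehand. Your voltage and concentration are reasonable and wouldn't explain a 25-fold gap. Two days is usually enough for ACR-16, although weak currents may keep growing.

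Next week, inject about 30 oocytes on Monday from fresh aliquots at the thesis doses, or start with 20 ng ACR-16 and 5 ng RIC-3 per cell. More helper isn't necessarily better, as excess RIC-3 can suppress expression. Inject another 15 with the old RNA, keep everything at 18 °C, and record some of each on Wednesday and Friday using freshly diluted acetylcholine. Growth in both groups points to timing, whereas a difference between them points to the RNA. You can test perfusion on a single cell by comparing two flow rates.

If everything is still small on Friday, make new RNA and try another frog, since batches can differ severalfold. It's also worth checking whether that 1 µA was the mean or the author's best trace. A steady few hundred nanoamps is plenty for most experiments.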